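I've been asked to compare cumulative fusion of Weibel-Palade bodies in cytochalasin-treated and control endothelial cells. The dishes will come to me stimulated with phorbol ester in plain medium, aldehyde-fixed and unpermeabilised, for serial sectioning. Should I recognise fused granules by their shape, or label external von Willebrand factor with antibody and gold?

The second option puts a probe on the structure being measured, and probes can disturb live targets. Recording pipettes, for instance, possibly silence synapses by leaking nucleotides as they approach.

In secreting cells this antibody traps cargo. Cytochalasin alone only prolongs granule opening, but the pair greatly increases cumulative fusion, probably by stalling membrane retrieval.

All of that needs membranes that can still fuse. Mine will be fixed before any antibody arrives, so the contacts are already settled. Shape alone would just leave me guessing which granules had opened. I'll use antibody and 10 nm gold in the ordinary way, and score the fraction of labelled granules touching another.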